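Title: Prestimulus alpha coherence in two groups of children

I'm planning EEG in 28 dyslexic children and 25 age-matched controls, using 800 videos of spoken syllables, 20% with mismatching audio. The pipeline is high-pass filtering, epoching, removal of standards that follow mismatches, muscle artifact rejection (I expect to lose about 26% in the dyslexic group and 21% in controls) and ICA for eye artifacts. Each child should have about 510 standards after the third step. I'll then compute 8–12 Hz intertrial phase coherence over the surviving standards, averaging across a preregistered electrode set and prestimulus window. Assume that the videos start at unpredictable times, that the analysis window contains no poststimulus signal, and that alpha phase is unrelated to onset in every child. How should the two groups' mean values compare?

Intertrial phase coherence is the length of an average of unit vectors, so it remains above zero even when phases are random. Its expected value for N independent trials is about 0.886 divided by the square root of N. Alpha amplitude and background noise do not change this floor when phases are uniform, but trial count does, and averaging over electrodes and time does not remove it.

The concern is therefore that unequal rejection leaves the groups with different floors. Starting from 510 standards, dyslexic children retain about 377 and controls about 403. Their expected coherences are about 0.0456 and 0.0442, a difference of roughly 0.0015, or 3%. Variation in retention among children would raise both slightly.

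That offset has to be set against sampling variation. At one electrode and time point, the standard deviation between children is about 0.024, giving a standard error for the group difference of about 0.0065. Averaging across correlated electrodes and times might reduce this to roughly 0.002 to 0.004. The offset is thus around half a standard error, and probably less than one even with effective averaging. A convincing spurious difference would require a considerably larger imbalance in trial counts.

The two means should be practically the same, both near the chance level of 0.045. The dyslexic mean is higher by about 0.0015 in expectation, but either ordering could occur and a significant difference is unlikely. Subsampling to equal trial counts would remove the small offset without changing that conclusion.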